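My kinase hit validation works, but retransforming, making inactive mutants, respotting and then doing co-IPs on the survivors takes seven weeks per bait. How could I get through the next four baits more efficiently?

The biggest saving is to stop doing the steps in sequence. Order inactive mutants as soon as hits appear, then do one retransformation with wild type, inactive kinase and empty vector side by side, including the empty bait and prey controls. That single spotting answers both whether the hit repeats and whether it needs activity in yeast. If the same kinases keep turning up, make their mutants and tagged co-IP constructs now, and buy synthesised versions if you can afford them.

Run the four baits together, or as two pairs a week apart, in 96-well format. If your strains allow mating, keep the active and inactive kinases as a frozen array in one mating type and cross each freshly transformed pair to it. You then get a readout in about ten days without retransforming every combination.

While the yeast grow, clone the partners for co-IP and settle expression and lysis conditions. Start with the best two or three kinases per bait, choosing one representative of close relatives. Keep hits whose inactive mutant still gives growth as undetermined, since a kinase that bridges the pair can mask its own catalytic effect. Add them to the same co-IP batch, and advance those whose active form raises both bait phosphorylation and binding above inactive kinase and empty vector. If you have dozens of hits, respot first so that you aren't mutating false positives.

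I'd budget roughly ten to twelve weeks for all four. Keep the expression blot for the inactive mutants, because an unstable mutant looks exactly like a requirement for kinase activity.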